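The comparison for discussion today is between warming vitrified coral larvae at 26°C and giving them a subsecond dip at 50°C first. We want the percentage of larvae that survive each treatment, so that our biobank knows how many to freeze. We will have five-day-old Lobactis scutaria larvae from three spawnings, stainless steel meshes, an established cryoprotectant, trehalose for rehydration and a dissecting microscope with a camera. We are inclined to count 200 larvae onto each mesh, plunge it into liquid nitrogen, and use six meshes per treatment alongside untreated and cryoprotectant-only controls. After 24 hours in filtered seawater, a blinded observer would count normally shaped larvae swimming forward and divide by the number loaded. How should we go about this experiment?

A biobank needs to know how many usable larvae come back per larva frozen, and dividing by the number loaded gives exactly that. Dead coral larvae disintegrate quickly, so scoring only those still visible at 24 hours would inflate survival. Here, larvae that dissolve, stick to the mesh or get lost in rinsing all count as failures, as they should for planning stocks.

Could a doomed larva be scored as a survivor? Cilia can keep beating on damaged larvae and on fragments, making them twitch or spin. The scoring rule rejects those, but what about a fragment that recovers? Plunging and rapid warming could crack a larva, and corals regenerate well. If two pieces healed overnight, both might be counted. A body with a third of the volume is still about 70% as long, so an observer judging shape could easily accept it.

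Whether pieces really recover that well is a matter of observation, beyond anything the protocol tells me. Vitrified larvae do appear to break into small, normally shaped, forward swimmers, enough to overstate recovery perhaps twofold or more, though measurements are sparse. A total below 200 would offer no reassurance, since deaths can hide splitting. The two warming methods might also differ in breakage.

Run the comparison with all three spawnings in both treatments, but add a size measurement. At 24 hours, photograph about 100 swimmers per group against a stage micrometer and compare estimated volumes with both same-age controls. If they are smaller, report the volume ratio and treat the percentage as an upper bound on survival. I would not set stocks from counts alone.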